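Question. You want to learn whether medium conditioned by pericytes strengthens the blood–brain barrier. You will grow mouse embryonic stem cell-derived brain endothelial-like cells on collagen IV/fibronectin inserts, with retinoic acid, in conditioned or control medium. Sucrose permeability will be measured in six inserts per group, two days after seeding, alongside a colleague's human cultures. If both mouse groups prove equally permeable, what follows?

Model answer. Very little follows, because a final property is being read on a day that suits a different preparation. Where development is slower, what is merely unfinished gets recorded as absent. Splice-altering morpholinos, for example, act within days in flat cultures but can take weeks in retinal organoids, possibly owing to slow entry, so a prompt test undervalues them.

Here both groups would have unfinished junctions. Sucrose escaping between the cells could conceal a difference in their eventual tightness, and the conditioned medium might be wrongly dismissed.

Unlike many human models, these mouse cells take roughly a week to seal, passing about 140 Ω·cm² on day 3 on their way to 350–400. Retain the coating, since laminin-511 gives less than half the resistance. Replace both media daily, with 10 µM retinoic acid, and monitor resistance. Measure sucrose passage when both groups have stopped rising, probably on day 7 or 8, within a window of days 5–10.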